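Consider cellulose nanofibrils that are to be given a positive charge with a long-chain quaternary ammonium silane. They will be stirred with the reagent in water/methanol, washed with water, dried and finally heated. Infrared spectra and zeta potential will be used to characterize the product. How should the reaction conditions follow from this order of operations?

Both measurements describe the finished solid, for which silane retained equals silane added minus silane discarded with the liquids. Heating comes last and cannot restore that loss. Retention must therefore be secured before washing.

For at least one nanofibril type treated with the dimethyloctadecyl reagent, the usual pH 4 makes the retained term essentially zero. At pH 8, silane persists through water and ethanol, and the fibrils turn positive, with particles near 10 µm also present. Hence, take pH 8 as the default, mix the silane solution for 2 h at room temperature, and give it 24 h with the fibrils.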